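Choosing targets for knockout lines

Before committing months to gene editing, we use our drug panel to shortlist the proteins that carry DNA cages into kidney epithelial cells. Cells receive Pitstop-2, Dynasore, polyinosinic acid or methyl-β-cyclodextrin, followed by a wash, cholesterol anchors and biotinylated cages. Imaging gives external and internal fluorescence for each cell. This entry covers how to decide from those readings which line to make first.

Do not choose by the largest drop in internal fluorescence. Pretreatment can reduce binding as well as uptake, even with synthetic anchors, so expect both readings to fall. A drug that mainly weakens attachment could send you after the wrong gene.

1. Confirm that each dose was titrated against binding and cell health. The margin can be small, and 20 µM Pitstop-2 can stress cells and disrupt attachment.

2. Compare only runs with identical buffer and treatment order, since either can affect binding. Use a fluorescent complementary strand to see whether the drug changed anchor loading.

3. Verify the staining. Fix, saturate external cages with one streptavidin colour, permeabilise, and apply another. Unpermeabilised controls should show almost no second colour, or external cages are being counted as internal.

4. From background-subtracted signals per cell, calculate S = treated surface / vehicle surface and I = treated internal / vehicle internal. Different dyes cannot be compared by raw brightness.

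5. Shortlist drugs for which I is well below S. This comparison matters most, because similar falls could reflect lost attachment alone.

6. Titrate cages on vehicle-treated cells and plot internal against surface signal. Keep candidates that fall below this curve. Ranking by I/S is only approximate, because doubling binding need not double uptake.

7. Before ordering editing reagents, repeat with click-chemistry anchors and unanchored cages, and measure binding at 4 °C, where endocytosis largely stops. A methyl-β-cyclodextrin effect seen mainly with cholesterol anchors suggests disturbed anchoring and is poor grounds for a knockout.

The expectation of lower binding rests on one cell type and particle shape, its cause is unknown, and some of these controls are reasoned rather than tested. Let your own surface readings decide, especially if cages were bound before inhibition, when they may accumulate outside.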